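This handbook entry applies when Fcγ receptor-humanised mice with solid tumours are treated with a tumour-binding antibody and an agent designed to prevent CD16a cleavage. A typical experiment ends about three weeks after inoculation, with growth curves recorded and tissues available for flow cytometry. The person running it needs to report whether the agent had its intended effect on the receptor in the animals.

The usual approach is to look for higher CD16a in the tumour, but infiltrating NK cells and macrophages can show less even when treatment works. Altered synthesis and internalisation are probably responsible.

1. Include isotype, tumour-binding antibody and combination groups of 7–10 mice, ideally with blocker alone, so that loss and rescue can be separated.
2. Collect anticoagulated blood and make its NK cells the primary readout, because rescue is visible there. Monocytes may have no loss to reverse.
3. Lyse red cells and stain promptly in the cold to limit shedding during handling.
4. Use a non-competing CD16 clone, since a masked receptor looks absent.
5. Gate live, non-myeloid CD45⁺CD3⁻NK1.1⁺ singlets. Gating on CD16 would discard the cells that shed it.
6. Record 100 × CD16a⁺ NK cells / all NK cells, using a fluorescence-minus-one control for a consistent boundary.
7. Confirm that the tumour-binding antibody lowers this value, then test whether the combination exceeds that group, because rescue requires a loss.
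8. Pilot each new partner antibody, because the evidence is narrow and some partners do not lower blood CD16a.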